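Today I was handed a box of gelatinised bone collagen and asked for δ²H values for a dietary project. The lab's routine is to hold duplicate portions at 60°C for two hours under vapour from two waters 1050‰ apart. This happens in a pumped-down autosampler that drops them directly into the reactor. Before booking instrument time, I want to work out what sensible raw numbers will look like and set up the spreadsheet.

My first instinct is to take the familiar 17–25% exchangeable hydrogen and perhaps halve it for such mild treatment. But those figures come mostly from offline work, where samples can pick up moisture again. Mine never meet air before analysis, and even the halved range is too high. I should start from about 6%, with roughly 5–10% plausible. That puts typical pairs 60–65‰ apart. If I see that and the standards behave, I have no reason to hunt for leaks.

The spreadsheet needs a fraction for every sample: f = (δheavy − δlight) / (1050α), with the fractionation factor α recorded. Next come δexchangeable = α(δwater + 1000) − 1000 and δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f). Borrowing 20% could shift my answers by tens of per mil.

I will check vapour delivery if f approaches zero, and dampness or contamination if it is well above 11%. The moisture explanation is unproven and labs disagree, so I will test my expectation on the first batch.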